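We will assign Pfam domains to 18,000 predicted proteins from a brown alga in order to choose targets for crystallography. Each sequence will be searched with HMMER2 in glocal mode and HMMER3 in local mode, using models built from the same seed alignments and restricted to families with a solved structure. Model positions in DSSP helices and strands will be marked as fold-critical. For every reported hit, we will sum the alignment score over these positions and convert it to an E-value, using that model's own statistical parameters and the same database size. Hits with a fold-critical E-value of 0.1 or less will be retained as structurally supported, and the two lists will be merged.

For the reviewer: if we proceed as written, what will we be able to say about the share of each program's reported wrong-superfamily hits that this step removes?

The two programs hand this filter different kinds of error. HMMER2 in glocal mode must account for the whole domain model. When a protein resembles a family only over a loop or a short motif, the remaining helices and strands are forced onto unrelated sequence or deleted, and they score badly. The fold-critical sum then contains real evidence against the hit.

HMMER3 in local mode can leave those poorly matching positions out. Its wrong hits are reported precisely because some stretch scored well, and if that stretch is an amphipathic helix or a common strand and helix unit, nearly all of its score will be marked fold-critical. The missing remainder of the fold costs little. Rescoring then largely repeats the test the hit has already passed, at a lenient threshold of 0.1. Local hits driven by loops or biased linkers should still be removed, as should some marginal ones, but convincing fragments of the wrong fold are likely to stay.

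Using the same seeds and database size rules out differences in family definition and search scale, but it does not make the aligned regions equivalent. Nor do each model's own statistical parameters solve this, since they were calibrated for complete alignment scores. Applied to a partial sum, they give a useful index whose value of 0.1 need not mean the same thing in both programs.

I therefore expect the step to remove a smaller share of HMMER3's wrong-superfamily hits than of HMMER2's. I am moderately confident of that direction, although the gap will depend on the initial reporting thresholds. I am certain that the proposal cannot measure either share, because nothing independently identifies which algal hits are wrong. It will count rejected hits, including true but divergent domains, and merging the lists will admit any error that either route retains.

As written, the authors can report only how many hits each filter discards. Before merging, they should run the unchanged pipeline on proteins with known structural superfamilies, excluding seed members, and report wrong hits removed and correct hits lost separately for each program. They should also require coverage of most fold-critical positions before calling a local hit structurally supported.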